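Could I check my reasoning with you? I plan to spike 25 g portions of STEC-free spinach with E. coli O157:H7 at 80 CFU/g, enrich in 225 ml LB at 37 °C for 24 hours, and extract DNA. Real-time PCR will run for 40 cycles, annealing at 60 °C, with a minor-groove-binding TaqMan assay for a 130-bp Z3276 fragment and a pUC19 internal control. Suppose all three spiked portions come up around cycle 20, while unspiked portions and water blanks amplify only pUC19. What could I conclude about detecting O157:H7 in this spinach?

You could conclude that your enrichment and PCR detect this O157:H7 strain in this spinach at 80 CFU/g, in three portions out of three.

Each portion receives about 2,000 cells, and 24 hours in LB gives them ample time to multiply, even alongside the leaf flora. A strong signal around cycle 20 fits that well. The clean water blanks argue against reagent contamination, and pUC19 amplifying in the unspiked extracts tells you that those reactions worked and their negatives are meaningful.

Could the primers and probe be picking up some other organism? LB is not selective, so plenty of other bacteria will grow. But to explain your result, a cross-reacting organism would have to be abundant in all three spiked portions and undetectable in every unspiked one. They contain the same spinach and go through the same enrichment, so the native flora has had its chance to give a signal and has given none. The only difference is the O157:H7 you added, and I would attribute the signal to it with confidence.

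So your reasoning holds. I would report it as qualitative detection at 80 CFU/g in 25 g portions after 24 hours of enrichment, with no signal from the background flora. That is the level you tested, and the detection limit may well be lower.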